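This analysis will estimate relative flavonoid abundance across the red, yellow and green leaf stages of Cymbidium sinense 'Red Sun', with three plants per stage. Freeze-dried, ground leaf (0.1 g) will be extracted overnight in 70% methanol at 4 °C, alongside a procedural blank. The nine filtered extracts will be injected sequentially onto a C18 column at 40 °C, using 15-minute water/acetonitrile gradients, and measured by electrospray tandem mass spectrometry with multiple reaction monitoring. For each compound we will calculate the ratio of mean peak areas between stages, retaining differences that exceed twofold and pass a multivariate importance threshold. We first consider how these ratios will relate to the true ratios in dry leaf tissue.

Each peak area is the tissue concentration multiplied by extraction recovery and instrument response. These factors vary greatly between compounds, but they cancel in a ratio for the same compound provided they stay similar between stages. Equal masses of freeze-dried powder remove water content as a variable, and the same tissue ground and soaked overnight should give similar recovery.

Drift could break this cancellation, especially if samples are injected in stage order. However, nine 15-minute runs take only about three hours with re-equilibration. Over that period, a conditioned instrument typically changes in sensitivity by a few percent to perhaps 15%, and retention on a thermostatted column shifts by seconds. That is far short of creating a twofold difference, and interleaving the stages would remove most of the bias.

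The extracts also differ in background composition, which the procedural blank cannot reveal. Co-eluting material could suppress ionization more in one stage, but suppression would have to halve the signal relative to another stage to create a false hit from equal concentrations. Chlorophyll is poorly extracted by 70% methanol and elutes late, while sugars and salts elute early. Anthocyanins in red leaves could affect their immediate chromatographic neighbours, but for most flavonoids differential suppression is more likely to be roughly 10–30%.

Finally, the most abundant glycosides could exceed the linear range, compressing their ratios without reversing them. This should involve only a few intense peaks, which a diluted injection would identify.

The measured ratios should therefore approximate the true dry-tissue ratios for most well-detected flavonoids, generally within a few tens of percent. Large differences should be retained in the correct direction, while those near twofold may fall on either side of the cutoff. Where a compound is barely detectable in one stage, the direction will be more reliable than the exact fold change.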